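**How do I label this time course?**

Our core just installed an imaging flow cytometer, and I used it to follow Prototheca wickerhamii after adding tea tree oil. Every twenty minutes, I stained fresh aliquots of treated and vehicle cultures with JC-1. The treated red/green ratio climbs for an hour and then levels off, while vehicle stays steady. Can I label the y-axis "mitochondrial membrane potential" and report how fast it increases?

**Best answer**

Label it "JC-1 red/green." In your species, depolarizing with CCCP can also increase that ratio, so your curve shows possible mitochondrial perturbation without revealing a direction.

How widely this happens is unknown, so repeat the series with a CCCP arm. At each time, divide its background-subtracted ratio by the vehicle's. Values clearly under 1 tentatively support your interpretation, pending confirmation with another dye that passes the same check. Anything else means you should report only the rate of fluorescence change. Don't relabel it depolarization either, since JC-1 could be reporting something other than potential.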